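Hydra treated with gadolinium display many more of the actin cups that cells use to swallow fluid, yet no detectable increase in dye-filled vesicles. The cups possibly stall, or poor acidification may hide the dye.

In fruit fly testes, cones of actin travel along sperm bundles to separate the cells. In some mutants they travel normally without wrapping each sperm in membrane, so watching them misses failures that electron microscopy reveals. In both cases, seeing work under way is weak evidence that it gets finished.

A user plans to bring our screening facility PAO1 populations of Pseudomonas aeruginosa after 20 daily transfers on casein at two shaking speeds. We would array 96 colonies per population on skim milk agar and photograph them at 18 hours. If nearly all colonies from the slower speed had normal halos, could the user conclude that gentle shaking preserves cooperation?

That inference also credits a whole process from one visible stage, leaving later failures uncounted. The halo is the cup or the moving cone: it shows the protease LasB starting digestion. Feeding on casein further requires a secreted aminopeptidase, which rpoS mutants leave their neighbours to supply. Gentle shaking might simply favour a different cheater, one that can reach a quarter of a population.

We would report only that milk clearing was preserved, since rpoS cheaters make normal halos. To assess cooperation, request a replica of both groups on ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source. Supply wild-type and rpoS controls. Absent or marginal growth after 24 hours at 37°C flags a probable rpoS mutant. Before comparing speeds, check both passing and failing isolates on casein, alone and at 1:99 against a cooperator.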